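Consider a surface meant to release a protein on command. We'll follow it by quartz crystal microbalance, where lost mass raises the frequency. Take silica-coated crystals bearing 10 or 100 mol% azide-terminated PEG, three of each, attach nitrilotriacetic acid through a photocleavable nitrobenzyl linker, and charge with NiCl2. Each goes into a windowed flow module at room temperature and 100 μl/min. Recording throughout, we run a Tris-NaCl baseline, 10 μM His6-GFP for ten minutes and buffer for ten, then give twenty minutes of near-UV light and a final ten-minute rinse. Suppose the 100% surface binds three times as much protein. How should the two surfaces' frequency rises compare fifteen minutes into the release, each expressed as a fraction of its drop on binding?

Each linker cleaves independently, and a molecular layer absorbs too little light to shade itself, so we expect both surfaces to release roughly the same fraction of their protein. At fifteen minutes, however, our lamp is still on. Could the crystal itself respond? Illumination warms and stresses the quartz, typically raising its frequency by roughly a few to tens of hertz, depending on intensity. A full hydrated GFP layer gives only about 30 Hz, so we cannot neglect this.

Nor does it cancel, because we divide the same offset by different binding signals. For illustration, take drops of 30 and 10 Hz, 70% release and a 5 Hz lamp shift. We would see rises of 26 and 12 Hz, or 87% and 120%. To recover the real release, we must subtract the trace of an illuminated protein-free crystal, or read after the signal settles in the dark.

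At fifteen minutes, then, we expect the 10% surface to show the larger fractional rise, because the lamp inflates its value three times as much.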